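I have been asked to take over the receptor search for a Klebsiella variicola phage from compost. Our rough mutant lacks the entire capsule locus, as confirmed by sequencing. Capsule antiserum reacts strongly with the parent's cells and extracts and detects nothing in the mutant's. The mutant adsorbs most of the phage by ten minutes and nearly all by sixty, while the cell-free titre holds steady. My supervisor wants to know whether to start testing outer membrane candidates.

When would I distrust binding to a rough mutant? I would hesitate if colony appearance and lost plaques were my only evidence that capsule was gone. A single transferase deletion, even in wcaJ, can leave large polysaccharide behind, and such cells may take up most of the phage while a lookalike takes up hardly any. Labs disagree on how general that is, so anyone in that position should check with a polysaccharide gel and early and late adsorption on several mutants.

Here, though, the whole locus is missing, and the antiserum directly shows the capsule's absence, with the parent as a positive control. Leftover capsule is not a reasonable explanation, and I do not need that extra comparison. The steady cell-free titre also excludes simple decay in the medium.

I will call the binding capsule-independent and tell my supervisor to go ahead. I will test candidate protein and lipopolysaccharide mutations in this background, measure adsorption at matched cell densities, and complement any mutation that abolishes binding.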